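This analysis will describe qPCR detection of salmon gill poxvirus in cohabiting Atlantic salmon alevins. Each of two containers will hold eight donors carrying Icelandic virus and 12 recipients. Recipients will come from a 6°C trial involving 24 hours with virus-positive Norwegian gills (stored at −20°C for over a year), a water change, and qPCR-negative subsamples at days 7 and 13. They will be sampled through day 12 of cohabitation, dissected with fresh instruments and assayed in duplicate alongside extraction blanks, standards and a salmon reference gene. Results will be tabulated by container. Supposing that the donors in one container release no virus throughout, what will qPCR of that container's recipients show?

The assay detects viral DNA, so a recipient can be truly positive only if it has acquired virus in the container or brought some with it. With donors releasing nothing, the remaining source is the earlier exposure to Norwegian gills.

Could that exposure have left a hidden infection that later looks like transmission? The virus would have had to stay infectious through more than a year at −20°C, establish in the alevins, escape detection twice, and then rise during cohabitation. Such storage is poor for preserving infectivity, even though the DNA remains detectable. More tellingly, virus replicating in the gills should have been within reach of qPCR by day 13, even at 6°C. Subsamples cannot certify every fish, but all shared the same exposure, and neither sampling gave any sign that it took. Leftover inoculum, diluted by the water change and already undetectable, cannot increase by itself. The recipients can therefore reasonably be treated as uninfected.

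That container's recipients are expected to be negative at every sampling through day 12, with no viral amplification in either duplicate. The salmon reference gene should amplify normally, the standards should give their expected curve, and the extraction blanks should stay negative. The container will be tabulated as showing no detected transmission, even if its donors' own tissues test positive.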